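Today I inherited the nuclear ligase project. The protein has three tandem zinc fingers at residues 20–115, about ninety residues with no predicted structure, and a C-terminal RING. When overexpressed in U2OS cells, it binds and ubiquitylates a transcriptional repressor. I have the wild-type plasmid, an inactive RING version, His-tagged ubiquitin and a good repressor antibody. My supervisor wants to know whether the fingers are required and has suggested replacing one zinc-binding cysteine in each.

What would a blank lane mean with that design? Removing zinc ligands is likely to unfold the fingers, and three unfolded fingers might hamper the rest of the protein. I could not distinguish that from a real need for them.

I should therefore take them out first. I will remove residues 20–115, after checking the predicted edges, and join residue 19 to 116. All ninety unstructured residues stay. A RING-only construct would discard a possible repressor contact and leave me just as uncertain.

I need four transfections: empty vector, wild type, inactive RING and the deletion. I will assess binding by co-immunoprecipitation, then separately pull down His-ubiquitin and blot for repressor. Input blots will tell me whether ligase levels match.

Should the deletion behave like wild type, the fingers are unnecessary for this substrate when the ligase is overexpressed. Endogenous levels would remain untested. Should it fail, I will shift the junction and examine self-ubiquitylation before calling them essential. Substitutions can follow, preferably on the surface, but their failure would not overrule a working deletion.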